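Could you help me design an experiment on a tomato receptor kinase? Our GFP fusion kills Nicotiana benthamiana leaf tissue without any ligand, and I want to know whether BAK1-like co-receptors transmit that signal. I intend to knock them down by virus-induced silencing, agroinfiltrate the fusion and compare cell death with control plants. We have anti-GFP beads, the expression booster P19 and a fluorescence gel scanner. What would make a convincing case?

The standard move is to take reduced death as evidence of blocked signalling, but that assumes both sets of leaves contain the same amount of receptor. In N. benthamiana, silencing these co-receptors leaves less transiently overexpressed Arabidopsis SOBIR1, another receptor kinase, as well as less death. Whether your tomato protein shares this behaviour is an open question. If it does, leaves could stay green simply for want of receptor, so work in this order.

1. Infiltrate silenced and control plants with your fusion and P19, each at an OD600 of 1. Include an unrelated GFP-tagged membrane protein that runs at a different size.
2. Harvest at about 40 hours, immunoprecipitate from equal total protein and blot both fusions. Crude extract can miss a scarce receptor.
3. If your receptor is level or higher, interpret the knockdown normally. If it alone is lower, the loss is selective, and you need its transcript levels before calling it destabilised. If both proteins are lower, suspect generally poor expression.

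After either kind of drop, I would first try the interfering BAK1 variants that work with SOBIR1.

4. In unsilenced plants, pair your receptor with untagged Arabidopsis BAK1 D416N (kinase-dead), C408Y (impaired in immune signalling), wild-type BAK1 or a neutral construct. Use an OD600 of 0.5 per construct and 1 for P19.
5. Immunoprecipitate at two days. Divide the receptor's Pro-Q Diamond phosphoprotein signal by its Sypro Ruby total protein signal, and set the sample without added BAK1 to 100%.
6. Compare receptor amounts again. If they differ, start by trying a different inoculum.
7. Score death at three days.

If the variants give less death and less phosphorylation per unit of receptor than wild-type BAK1, at similar receptor levels, report support for a signalling role and leave direct phosphorylation out of the claim.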